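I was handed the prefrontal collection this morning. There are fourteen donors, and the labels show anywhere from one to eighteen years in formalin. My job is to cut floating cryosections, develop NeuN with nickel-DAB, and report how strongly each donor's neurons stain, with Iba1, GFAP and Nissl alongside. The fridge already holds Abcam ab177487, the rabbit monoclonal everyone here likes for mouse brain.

Being a favorite monoclonal tells me nothing about eighteen-year-old tissue. This one can work at a year and go nearly blank from five, which I might mistake for neuronal loss. I'll order mouse ab104224, which tolerates much longer fixation, and begin at 1:5,000 after citrate retrieval. Since labs report mixed results, I'll try my oldest and newest blocks first.

Even then, darkness won't be purely biological. I expect NeuN, Iba1 and Nissl to fade, while GFAP may climb. I'll plot each against fixation years and compare donors of similar duration.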